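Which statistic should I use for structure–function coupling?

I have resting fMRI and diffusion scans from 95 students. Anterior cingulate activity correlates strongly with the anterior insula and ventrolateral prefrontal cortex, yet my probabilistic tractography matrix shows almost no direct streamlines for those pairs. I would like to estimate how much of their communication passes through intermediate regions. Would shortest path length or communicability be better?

Either statistic would invent detours if direct edges were wrongly missing, and these two often are. Macaque tracing supports both, but human streamlines get captured by the front-to-back bundles they must cross: the cingulum, forceps minor and anterior thalamic radiation.

If those orientations dominate the deep frontal white matter beside your seed, repair the matrix first. Bring all students into spatial and orientational alignment, and evaluate their orientation distributions along a few hundred matching directions. Compute each direction's standard deviation across students, voxel by voxel. Then, in native space and only in well-aligned white matter at that crossing, divide each amplitude by its corresponding standard deviation. This lifts small, consistent lateral components. Consider flooring tiny denominators and preserving voxel totals, though neither precaution has been tested.

Retrack with your existing settings. Look for selective insular and ventrolateral gains, with insular streamlines following the extreme capsule. Increases everywhere suggest you only flattened the distributions.

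Evidence is thin, and multi-tissue deconvolution may behave differently, so calculate your network statistic on both matrices and report both.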